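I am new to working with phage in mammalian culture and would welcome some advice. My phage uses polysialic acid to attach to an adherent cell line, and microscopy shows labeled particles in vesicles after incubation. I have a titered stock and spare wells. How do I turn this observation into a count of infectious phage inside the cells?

Release the externally bound phage first, because it forms plaques too. Avoid relying on acid, which can hurt cells without clearing them, or proteases, which spare some phage.

Instead, incubate the monolayer in medium with 1 mg/mL free polysialic acid for five minutes at 37 °C, three times over with fresh solution. This fills the phage's binding sites so that five PBS rinses can carry it off. Harvest paired samples identically, lysing only one. Your internal count is the lysed titer less the unlysed titer. If the latter is substantial, strip for more rounds.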